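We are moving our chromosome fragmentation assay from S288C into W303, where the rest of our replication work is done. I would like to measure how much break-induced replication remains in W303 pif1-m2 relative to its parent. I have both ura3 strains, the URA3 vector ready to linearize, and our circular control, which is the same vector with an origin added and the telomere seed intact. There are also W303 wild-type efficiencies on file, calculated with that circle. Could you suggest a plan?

Put both W303 strains on pRS416 as their circular control before you collect any data. In S288C pif1-m2, a circle with an origin and a telomere seed can yield no transformants, although it needs no repair. The seed-free URA3 plasmid pRS416 does transform those cells. Whether the failure carries over to W303 isn't established, but an empty control plate would leave efficiency undefined, and a merely poor one would inflate it and could conceal a defect.

Split each strain's competent cells, giving one aliquot 100 ng of linearized vector and another 100 ng of pRS416. Efficiency is Ura+ colonies from the vector divided by Ura+ colonies from pRS416. Your filed values cannot supply the reference, because wild-type efficiency differs between the two controls.

Before relying on your old circle in the W303 mutant, transform parent and mutant with equal amounts of each circle separately. Calculate seed-bearing colonies over seed-free colonies for each strain. A much lower ratio in the mutant means the old circle is disadvantaged there.

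For the present question, compare pif1-m2 with a fresh W303 wild-type series, both normalized to pRS416.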